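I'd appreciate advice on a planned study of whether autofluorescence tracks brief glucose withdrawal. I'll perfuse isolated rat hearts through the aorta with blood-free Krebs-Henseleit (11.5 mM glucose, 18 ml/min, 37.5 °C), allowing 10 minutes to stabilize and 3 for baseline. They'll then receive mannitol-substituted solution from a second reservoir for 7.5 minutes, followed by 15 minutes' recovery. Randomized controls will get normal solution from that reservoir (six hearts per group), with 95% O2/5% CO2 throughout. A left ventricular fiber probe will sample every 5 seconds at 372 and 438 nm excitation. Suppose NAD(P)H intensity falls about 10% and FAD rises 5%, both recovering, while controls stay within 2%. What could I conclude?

Your two groups share the reservoir switch, timing and illumination, and mannitol preserves osmolarity, so the comparison isolates glucose removal well.

Oxygenation is worth considering because blood-free hearts have limited oxygen reserve, and a switch can bring a change in gassing or temperature. However, poorer oxygenation would raise NAD(P)H and lower FAD fluorescence, the opposite of your result. To mimic it, the mannitol solution would have to deliver appreciably more oxygen than the control solution, despite the same reservoir, gas and flow. Exchanging 11.5 mM of glucose for mannitol barely affects oxygen solubility, and controls staying within 2% show that switching itself does little.

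What might not cancel is the heart's own response. Glucose withdrawal could alter contraction, changing probe contact or oxygen demand. A change in contact would tend to move both channels together, though, whereas yours move oppositely and recover. Glycogen and endogenous lipid should also sustain contraction for much of a 7.5-minute withdrawal, making a large secondary change in oxygenation or myoglobin absorption less likely than a direct fall in the supply of reducing equivalents. Those reserves also fit with a modest signal change.

You could reasonably conclude that autofluorescence reversibly tracks brief glucose withdrawal in this preparation. The fall in NAD(P)H and rise in FAD indicate a more oxidized, predominantly mitochondrial, redox state, as expected when substrate supply drops while respiration continues. The FAD/NAD(P)H ratio would rise by about 17%, well beyond the roughly 4% worst case in controls. This applies to the superficial ventricular tissue under the probe, and the intensity changes should not be read as equal percentage changes in cofactor concentration or glucose uptake.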